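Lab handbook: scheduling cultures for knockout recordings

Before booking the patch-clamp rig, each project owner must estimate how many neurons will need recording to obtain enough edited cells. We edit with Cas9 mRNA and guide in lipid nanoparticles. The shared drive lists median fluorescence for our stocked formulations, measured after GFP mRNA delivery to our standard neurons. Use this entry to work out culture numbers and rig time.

1. Keep dimmer formulations under consideration. Changing cargo can overturn a severalfold GFP lead, although nobody knows how often, so fluorescence cannot set your schedule.
2. Compare candidates carrying Cas9 mRNA and your guide in triplicate at two matched doses, because only that cargo reveals the better editor.
3. Sequence after two weeks, since indels accumulate slowly. Confirm the best tolerated editor with new particles and neurons.
4. Divide the edited cells needed by its indel fraction to estimate recordings. Treat this as approximate, because sequencing counts alleles and complete knockouts may be rarer.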